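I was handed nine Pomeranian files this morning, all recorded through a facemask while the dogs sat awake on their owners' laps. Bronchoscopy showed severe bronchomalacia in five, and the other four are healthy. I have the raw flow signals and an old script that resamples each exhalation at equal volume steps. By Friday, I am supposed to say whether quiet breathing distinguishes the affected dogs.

That script could erase what I need. An affected dog may push most of its air out quickly, then spend most of expiration releasing the remainder. Volume steps would barely sample that tail, and the loop might look unscooped.

I'll keep the time axis and end each expiration at the next sustained inspiration. Over five to ten steady breaths, I'll take the median share of expiratory time remaining after flow drops below a quarter of peak. I'll also plot unexhaled volume against time, looking for a steep fall that levels off, and rule out leaks and resting pauses.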